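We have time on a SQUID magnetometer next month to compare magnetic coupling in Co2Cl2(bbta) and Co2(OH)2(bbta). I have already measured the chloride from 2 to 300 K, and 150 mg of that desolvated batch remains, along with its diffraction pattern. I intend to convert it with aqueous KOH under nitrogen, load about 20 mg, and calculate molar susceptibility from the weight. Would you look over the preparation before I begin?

I would change the base. KOH can generate significant Co(OH)2 alongside your framework, and the magnetometer will add its signal to the product's while your calculation treats the whole mass as one compound. Concentrated hydroxide probably removes cobalt from the linker, so nitrogen offers no protection.

Cover the powder with 150 mL of 1 M aqueous ammonia and leave it for 24 hours at room temperature. Filter and renew the solution until you have completed three soaks. Ammonia maintains only about 4 mM hydroxide, replacing it as it reacts, and the large volumes remove chloride.

Next, soak in water for three days, changing it daily and continuing if it remains basic. Rinse with methanol, evacuate at 160 °C for 12 hours, and load under nitrogen.

The case against KOH is thin and laboratories do not all agree, so test the product before your booking. Measure chlorine, inspect the diffraction pattern for Co(OH)2, and compare elemental analysis with the calculated 23.25% C, 1.30% H and 27.11% N. Low carbon and nitrogen would suggest inorganic contamination or retained water.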